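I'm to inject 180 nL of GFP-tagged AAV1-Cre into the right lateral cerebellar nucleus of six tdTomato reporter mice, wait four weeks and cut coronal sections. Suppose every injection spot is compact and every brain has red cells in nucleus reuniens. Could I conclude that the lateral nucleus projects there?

I'd be inferring a starting point from where a label finishes. Anything that can relocate before readout can implicate a bystander. A probe attached to one protein subunit by a disulfide bond can hop to its partner, which then looks like the target.

My bystander is the parabrachial nucleus, which projects to reuniens. A trace of Cre fully activates the reporter, so I could credit its connections to the cerebellum six times over.

AAV1-Cre can infect parabrachial neurons despite a compact spot, probably by flowing along the superior cerebellar peduncle. I'll reduce the volume, aim dorsally and inspect the whole right parabrachial nucleus, excluding mice where many nuclei have GFP as bright as the injection core. Reuniens stays unresolved until retrograde tracing from it labels the lateral nucleus.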